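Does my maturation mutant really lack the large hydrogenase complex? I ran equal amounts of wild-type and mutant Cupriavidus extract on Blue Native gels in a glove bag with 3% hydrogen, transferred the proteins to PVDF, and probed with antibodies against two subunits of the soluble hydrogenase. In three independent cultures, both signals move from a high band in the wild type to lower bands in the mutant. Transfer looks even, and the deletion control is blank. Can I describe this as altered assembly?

Yes, that is a reasonable reading. A glove bag's dilute hydrogen causes trouble when bands are detected by hydrogen-driven dye reduction. An intact complex can then remain unstained, which is why activity inventories are developed in sealed vessels under 100% H2.

You detected yours with antibodies, which bind whether or not the enzyme is turning over. Your blots show the subunits themselves changing position, so extra hydrogen during detection would add nothing. Present them with your transfer and deletion controls, and report altered assembly or stability, since fragile complexes can separate during electrophoresis.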